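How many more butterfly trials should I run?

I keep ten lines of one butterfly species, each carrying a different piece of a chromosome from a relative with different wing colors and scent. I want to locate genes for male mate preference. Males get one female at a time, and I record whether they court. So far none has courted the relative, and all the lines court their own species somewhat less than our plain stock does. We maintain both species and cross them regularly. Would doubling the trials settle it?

More of the same trials will probably give you more zeros. If either color or scent is enough to put a male off, a piece that changes his response to only one will stay hidden.

Try F1 females from your crosses, in which the foreign cues may be weaker. They are suitable if they retain the relevant cue and plain males court them occasionally, though clearly less than their own females. Males carrying the whole donor chromosome should show the opposite ranking. Verify this in your cages, because support for the design is slim and comes from Drosophila.

Next, give half of each line's males an F1 female and half a female of their own species. Subtract the own-species courting fraction from the F1 fraction. Run Fisher's exact test for each line, apply Holm correction across all ten, and pursue positive differences that stand out from the other lines.

Keep that comparison within lines. All your carriers are less eager than the plain stock, so testing against it could make low motivation look like changed taste.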